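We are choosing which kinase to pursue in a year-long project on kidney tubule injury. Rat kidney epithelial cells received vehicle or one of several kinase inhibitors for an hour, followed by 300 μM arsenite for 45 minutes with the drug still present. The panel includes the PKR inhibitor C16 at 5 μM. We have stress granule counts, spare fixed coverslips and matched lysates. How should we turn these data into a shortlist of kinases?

Start from what produces a granule count. Arsenite activates HRI, eIF2α becomes phosphorylated, and polysomes release mRNA. Granules are thought to form when this mRNA exceeds the proteins keeping it soluble. A drug could therefore lower the count by reducing mRNA release or by supplying more binding proteins.

Ranking kinases by counts overlooks the second possibility. Your C16 pretreatment can nearly abolish granules with eIF2α phosphorylation intact. Like actinomycin D, it moves nuclear HuR and TIA-1 into the cytoplasm, where such proteins may absorb the excess mRNA. Each hit therefore needs these checks, of which the first matters most.

1. Measure relocation. Stain HuR after vehicle and drug, each with and without stress. Divide mean nuclear by mean cytoplasmic intensity per cell. A ratio below vehicle indicates relocation.
2. Score granules with endogenous YB-1, since HuR and TIA-1 backgrounds shift and overexpressed YB-1 suppresses granules. Granule signal equals total granule area × (mean granule intensity − surrounding cytoplasmic intensity).
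3. Vary dose and pretreatment time, and plot signal against the HuR ratio. If they fall together, the count cannot implicate the kinase.
4. Blot for phosphorylated eIF2α. Persistence despite granule loss places the block downstream or in parallel.
5. Repeat with 2.5 μg/ml puromycin plus 10 μM VER-155008, then remove the test drug while maintaining stress. After C16, expect granules and nuclear HuR to return over about an hour.
6. Test nuclear dependence. Give 1 μM cytochalasin D for one hour, spin inverted coverslips at 8,000 × g for 25 minutes at 34°C, wash, and allow an hour of recovery. Apply drug and stress. Suppression in intact cells but not enucleated neighbors indicates that the nucleus is required.

Shortlist a kinase if granule loss also follows genetic depletion, or inhibition that leaves HuR in place. Treat HuR as an indicator, because the evidence is correlative and from one cell line. Nuclear dependence is established only for actinomycin D, and C16 might also alter phosphorylation of RNA-binding proteins.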